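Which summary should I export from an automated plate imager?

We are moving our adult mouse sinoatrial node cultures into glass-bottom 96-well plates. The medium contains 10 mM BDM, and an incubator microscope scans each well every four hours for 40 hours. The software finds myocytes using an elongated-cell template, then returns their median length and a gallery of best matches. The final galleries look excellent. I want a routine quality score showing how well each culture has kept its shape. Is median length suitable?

It is insufficient alone, because a cell that rounds up drops out of your template. With BDM, as with no uncoupler, the population becomes shorter and rounder by 40 hours, while the few unchanged cells fill your gallery.

Segment every cell, round or elongated, in whole wells or random fields, and inspect the outlines by eye. Export 100 × elongated cells / all cells, total cell count to reveal detachment, and midline length, labeled to show whether round cells contribute. Compare hour 40 with hour zero.

Then change the medium. Including 20 µM (S)-nitro-blebbistatin from plating onward sustains both length and spindle percentage. Standard blebbistatin at around 6.5 µM sustains length, though spindle percentage slips a little and the drug adds background fluorescence.

This pattern has not been consistent across all labs, so test it on your plates. Give each isolation wells with each of the three drugs and wells with none. About three isolations will give you an initial estimate of the decline and variability for planning a properly sized comparison.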